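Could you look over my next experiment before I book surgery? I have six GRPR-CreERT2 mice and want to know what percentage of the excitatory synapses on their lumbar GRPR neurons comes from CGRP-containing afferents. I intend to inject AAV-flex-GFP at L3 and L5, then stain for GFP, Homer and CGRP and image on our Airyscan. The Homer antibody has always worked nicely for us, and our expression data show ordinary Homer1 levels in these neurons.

Add AAV9-hSyn-flex-PSD95-tagRFP to your pipette and count its puncta. Even with a good antibody and ordinary transcript levels, many synapses on GRPR neurons show little or no visible Homer. Your percentage would describe only the stainable subset, which might be richer or poorer in CGRP input.

Each 300 nl should contain about 5 × 10⁹ genome copies of that vector and 2.6 × 10⁸ of AAV8-CAG-flex-GFP. Schedule tamoxifen for four to five days after surgery and fixation for about day 18. Put CGRP in far-red so that red stays available.

Keep CGRP hidden while choosing tagRFP puncta in dendrites that received both vectors. Aim for at least 100 per region, across several regions and sections from each animal, then score the percentage facing CGRP boutons. Sample evenly through the whole dendritic territory, because the dense CGRP plexus alone would inflate the answer.

Stain spare sections for Homer to estimate its shortfall, and for glutamatergic boutons to confirm that tagged sites are synaptic. Budget for GFP-only spine density controls too, since added PSD95 can modify synapses.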